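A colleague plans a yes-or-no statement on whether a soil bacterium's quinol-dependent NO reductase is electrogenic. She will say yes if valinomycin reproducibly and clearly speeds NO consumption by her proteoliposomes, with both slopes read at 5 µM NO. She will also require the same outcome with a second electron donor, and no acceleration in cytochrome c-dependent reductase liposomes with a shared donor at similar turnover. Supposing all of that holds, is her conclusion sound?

Her conclusion is sound. The choice of ionophore becomes a concern when a ratio of uncoupled to coupled rates lies near 1 and is read as a negative, or when its exact size matters. On limited evidence, valinomycin slows one quinol-dependent reductase in detergent, whereas CCCP does not. Even for that enzyme, inhibition in liposomes is not established, since the two give similar stimulation there.

Here the claim depends only on a clear increase. Any inhibition by valinomycin would reduce the uncoupled rate and make the increase smaller, so it could not produce her positive result. She is already comparing slopes at one low NO concentration, and her controls deal with a gradient made by the donor. Leaky vesicles would likewise only pull the ratio towards 1.

Screening more ionophores would therefore not alter this answer. She should divide the rate with valinomycin by the rate without it, leave the figure uncorrected, and report it as support for electrogenicity, with no claim about proton pumping or pathways. I recommend going ahead as written.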